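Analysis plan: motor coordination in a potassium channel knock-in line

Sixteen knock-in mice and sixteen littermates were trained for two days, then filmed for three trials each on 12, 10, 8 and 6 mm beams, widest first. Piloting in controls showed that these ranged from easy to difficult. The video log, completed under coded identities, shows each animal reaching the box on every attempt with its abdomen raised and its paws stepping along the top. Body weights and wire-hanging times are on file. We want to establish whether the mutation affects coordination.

Beam times and slip counts are easiest to compare when animals cross in the same way. Trouble arises when impaired mice drag their bellies or clasp the beam, because they can sometimes keep pace with mice that walk. Here the log shows upright walking on every attempt, with no failures, even on the hardest beam. No change of strategy is concealing anything, and walking success is identical between groups. We will therefore analyze times and slips in the usual way.

1. A scorer blind to genotype will measure crossing time and count hindlimb slips over the central 70 cm. A slip will be defined in advance as a hind paw sliding off the top of the beam. All trials will be included.

2. We will average the three trials for each mouse at each diameter, making the animal the unit of analysis.

3. At each diameter, we will compare genotypes using Welch's t-test for time and a Mann-Whitney test for slips. The threshold for each outcome will be 0.05/4 = 0.0125. We will show individual values and report effect sizes with confidence intervals.

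4. All four diameters will be reported. Laboratories differ on which beams reveal a deficit, so we will check whether any difference in this line lies at intermediate sizes or only at 6 mm.

5. We will examine whether body weight or wire-hanging performance could explain any difference.

6. We will seek confirmation on a horizontal ladder, assessing travel time, missteps, step length, interlimb coordination and timing irregularity. The last is CV2, the mean of 2|b − a|/(a + b) over successive step times a and b.

Slower crossings or extra slips that weight and weakness do not explain will support a coordination deficit. If both measures are similar throughout, we will report that no impairment was detected on these beams.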